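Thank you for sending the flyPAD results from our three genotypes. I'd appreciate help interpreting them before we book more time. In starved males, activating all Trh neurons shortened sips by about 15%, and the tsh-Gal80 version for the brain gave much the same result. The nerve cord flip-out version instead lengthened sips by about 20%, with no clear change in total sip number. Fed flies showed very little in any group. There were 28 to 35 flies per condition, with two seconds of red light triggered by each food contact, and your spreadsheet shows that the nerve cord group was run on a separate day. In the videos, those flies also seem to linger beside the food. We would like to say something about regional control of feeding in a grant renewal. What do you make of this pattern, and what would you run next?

My best guess is that brain Trh neurons as a group shorten sips, but we can't yet assign the longer sips to the nerve cord. The Trh/tsh flip-out can retain a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. By position, the SEL cells may be sugar-responsive ones that could promote feeding. Activating nerve cord serotonin neurons also slows walking, which could explain both lingering and longer sips. The separate day confounds that comparison, and fed flies may sip too little to reveal effects.

I would run these next:

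1. Stain several flip-out brains for Chrimson's tag and serotonin. If SEL or PLP cells are labelled, activate them selectively, or remove the brain expression and retest.
2. Repeat all three genotypes interleaved over three days, with about 30 starved males per condition and matched no-retinal controls.
3. Track speed in your videos, then give identical pulses without food. Similar slowing would support a locomotor explanation.
4. Measure proboscis extension and intake in restrained flies, where a persisting effect would support feeding control.

For the renewal, I'd write that "preliminary data suggest that a serotonergic subset, comprising nerve cord neurons and possibly a few SEL and PLP brain neurons, lengthens sips in starved males, whereas broad activation shortens them."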